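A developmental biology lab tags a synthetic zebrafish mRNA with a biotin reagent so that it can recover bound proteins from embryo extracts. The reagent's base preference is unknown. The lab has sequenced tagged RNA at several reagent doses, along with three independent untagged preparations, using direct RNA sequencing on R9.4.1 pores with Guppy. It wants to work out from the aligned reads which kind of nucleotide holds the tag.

At position i, define e(i) = mismatches / (matches + mismatches). Write this as e(i) = b(i) + d(i), where b is background and d is the change caused by tagging.

The current reflects about five nucleotides together, so d can be positive at untagged positions. Averaging over one reference letter and removing background leaves that letter's mean d, whichever base caused it. This mean can be greatest for U, the least reliable call, even with biotin on C. Spillover onto fragile neighbors is a plausible but untested explanation.

If the largest individual changes tend to lie on tagged bases, the extremes will retain information that averages lose. Therefore, estimate b(i) from the untagged preparations, calculate d(i) = e(i) − b(i), and order the positions, using control variation to set depth and noise limits. The likely carrier is the letter enriched in the highest 5% over both the lowest 5% and the full sequence. Require that enrichment to hold at other cutoffs and be absent between controls.

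The premise about extremes has limited support and is unreliable for 2′-O-methylation, so verify it with RNA tagged on a known base.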